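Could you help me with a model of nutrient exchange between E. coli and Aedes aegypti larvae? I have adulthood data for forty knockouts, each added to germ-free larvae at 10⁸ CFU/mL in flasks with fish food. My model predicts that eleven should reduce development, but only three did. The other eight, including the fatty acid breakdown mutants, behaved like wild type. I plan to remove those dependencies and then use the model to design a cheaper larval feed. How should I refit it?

Please keep those dependencies for now, because your data cannot show that they are unnecessary. At 10⁸ CFU/mL you gave the larvae a large supply of digestible cells grown in rich medium. That probably covers for missing pathways, and it can make a mutant that would lose roughly half its larvae before adulthood look normal. Refitting now could build that hidden food source into your feed design.

Here is what I would do.

1. Titrate wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with bacteria-free flasks and one of your three hits as controls. Settle on 10³ if development is dependable there, or otherwise the lowest dose that works.
2. Make serial dilutions of washed cultures in sterile water. Calculate the addition as desired density times final volume over stock density. A 40 mL flask at 10³ should include 400 µL of a 10⁵ CFU/mL suspension. Check it on plates.
3. Repeat all forty at the low dose with matched rations. This matters most, since defects your model did not predict may be hidden too. Keep 10⁸ flasks alongside to test rescue.
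4. Track viable counts in the water and in washed larvae through the fourth instar. Colonization can differ between rearing systems, so measure it in yours.
5. Log emergence, its timing, stalled larvae and pupal deaths. Estimate effects on adulthood with a binomial mixed model, using experiment and flask as random effects.
6. Refit to the low-dose results. Accept a dependency when development suffers at normal counts and complementation restores it. Where counts are low, try intermediate doses before deciding. Enter strains that cannot multiply in the water as unknown.

I can't promise that your eight predictions will hold. The evidence for masking covers little beyond fatty acid breakdown on fish food, and the feeding explanation is unproven. Comparing your two doses will show which negatives were misleading.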